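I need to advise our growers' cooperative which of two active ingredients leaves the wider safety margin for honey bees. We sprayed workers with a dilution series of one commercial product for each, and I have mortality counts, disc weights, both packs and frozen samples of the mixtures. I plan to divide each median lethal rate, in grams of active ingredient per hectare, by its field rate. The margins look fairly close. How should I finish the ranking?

Verify the doses before ranking. A pack's content can depart from its label by a quarter or more, shifting the whole mortality curve and possibly reversing a close order. How often this happens is poorly known, so assay three portions of each pack by validated chromatography. Analyse the frozen mixtures too, checking storage stability with spiked controls. Recalculate every rate as measured concentration (g/L) × deposit from your disc weights (L/ha), refit both curves, and then divide by the field rates. If the margins remain indistinguishable given their uncertainty, tell the growers so.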